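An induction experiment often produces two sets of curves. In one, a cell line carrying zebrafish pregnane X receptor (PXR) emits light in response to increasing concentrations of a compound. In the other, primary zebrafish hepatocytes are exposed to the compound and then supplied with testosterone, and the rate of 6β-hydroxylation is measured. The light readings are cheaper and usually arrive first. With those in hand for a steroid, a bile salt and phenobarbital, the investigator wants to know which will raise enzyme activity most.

Both signals begin with receptor activation, which saturates as concentration C rises. Each can therefore be described by

response = baseline + (maximum − baseline) × C^n/(EC50^n + C^n),

where EC50 is the half-maximal concentration and n is the Hill slope.

The EC50 depends substantially on how tightly the compound binds. The assays share a receptor, so their active concentration ranges should roughly agree.

The maximum has more causes. Enzyme accumulates according to dE/dt = s(t) − kE, where E is the amount of enzyme, s(t) is its synthesis rate and k is its degradation constant. Final activity thus reflects how long stimulation lasts as well as how strong it is. If hepatocytes remove a steroid or bile salt that persists around reporter cells, a strong but brief stimulus can yield less enzyme than a weaker, sustained one. This explanation is untested, but it shows why the maxima need not share an order. The procedure follows from that difference.

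1. Take only the dose range from the reporter. Bracket roughly 20 μM for androstanol, and extend phenobarbital to about 3 mM with viability checks. It activates PXR at such concentrations, so the absence of the constitutive androstane receptor in fish does not exclude it.

2. Expose hepatocytes for 48 hours, fit the response equation and rank their own maxima. Provisionally expect phenobarbital to reach about double the activity of androstanol, the better reporter agonist.

3. Compare potencies to infer the pathway. Agreement with the reporter suggests PXR. Agreement instead with induction of ethoxyresorufin O-deethylase, measured in parallel, suggests the aryl hydrocarbon receptor.

4. Repeat with flurbiprofen, because different substrates sample different enzymes and can change the ranking.

5. Test any unexpectedly weak agonist for depletion by assaying the medium or replenishing the compound.

Support for the expected order is limited, so let your own curves decide.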